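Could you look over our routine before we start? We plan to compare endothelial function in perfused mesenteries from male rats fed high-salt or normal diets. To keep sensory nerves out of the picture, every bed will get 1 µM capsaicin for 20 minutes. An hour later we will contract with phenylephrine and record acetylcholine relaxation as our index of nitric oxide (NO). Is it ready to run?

Not yet, because you are using a drug to remove one contributor while trusting that its neighbours carry on unchanged. When pathways are coupled, disturbing one alters another, and the readout contains both changes. In neurons, blocking one type of calcium channel also quiets a linked potassium channel, which widens the voltage spike and can raise calcium entry overall.

Your nerves are coupled to the endothelium. You would be comparing diets in beds largely stripped of the function you care about, and could miss a real NO deficit.

Capsaicin releases the peptide CGRP, which leaves acetylcholine-evoked NO nearly gone by 60 minutes. Prostanoids replace it and hyperpolarization persists, so the traces look healthy.

Omit capsaicin from the main comparison if you can, and measure the NO component separately. Perfuse 10 µM indomethacin for 15 minutes and maintain it, contract with 70 mM KCl replacing equimolar sodium, and give 100 nM acetylcholine for one minute. High potassium also stimulates nerves, so use companion beds. If you must desensitize, give 300 nM CGRP(8–37) from 15 minutes before and throughout capsaicin, then verify desensitization and antagonist washout.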